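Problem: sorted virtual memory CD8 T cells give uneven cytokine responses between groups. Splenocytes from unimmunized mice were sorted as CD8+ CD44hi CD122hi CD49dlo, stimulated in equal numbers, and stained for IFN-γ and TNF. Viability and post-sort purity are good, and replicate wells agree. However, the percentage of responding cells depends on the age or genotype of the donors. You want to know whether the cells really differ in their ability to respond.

Such data can arise when each well receives a different blend of two populations. The sort gate collects both Ly49− virtual memory cells (TVM) and a substantial number of Ly49+ CD8 regulatory T cells. Helios+ Tregs make little or no IFN-γ or TNF, so they dilute the response, yet they pass a purity check based on the same markers.

Identical gating does not equalize this dilution. Tregs peak at roughly 10–12 months and then decline while TVM continue to build up, and only TVM appear to require T-bet.

To resolve the problem, repeat the sort as follows.

1. Give anti-Ly49C/F/I/H (clone 14B11) a dedicated channel. Include Ly49A and Ly49G2 if you need stricter exclusion.
2. Select live singlet CD3+ CD8β+ lymphocytes, followed by CD44hi and then CD122hi CD49dlo events.
3. Place the Ly49 boundary using naive CD8 cells as negatives and NK cells as the positive reference.
4. Collect and stimulate the Ly49− and Ly49+ fractions separately in every group. This is the step that matters most.
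5. Fix an aliquot and confirm that Helios is concentrated in the Ly49+ fraction. Foxp3 will not identify these Tregs.
6. Record each donor's Ly49+ fraction, f. Report TVM as gate frequency × (1 − f) and as cells per spleen.

If the difference disappears among Ly49− cells, the blend probably explained it. If it persists, TVM themselves may differ. Some cytokine in the Ly49+ wells is possible, because that fraction includes Helios− cells of unresolved identity.

This advice rests on C57BL/6 spleens and gene deletion in mature T cells, and not all laboratories agree. Check it by running unsplit cells beside both fractions, particularly with other strains or germline knockouts.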